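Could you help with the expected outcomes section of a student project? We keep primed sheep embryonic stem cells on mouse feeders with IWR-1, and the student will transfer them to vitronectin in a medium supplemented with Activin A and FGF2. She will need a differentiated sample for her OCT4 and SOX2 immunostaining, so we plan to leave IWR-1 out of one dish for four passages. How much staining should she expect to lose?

She might lose none, so don't count on that dish as a differentiated sample. Established, primed bovine cells need IWR-1 on mouse feeders, yet can hold both markers without it for four to five passages on vitronectin with FGF2 and Activin A. That is known in cattle, with results varying by laboratory. In sheep it is a risk she should check.

Have her adapt the line with 2.5 µM IWR-1 present, then divide it among four dishes. One keeps IWR-1, one goes without, one receives the WNT activator CHIR99021 at 3 µM instead, and one gets both compounds. She should record growth and stain after four to five passages.

Comparing the first two dishes reveals whether your sheep line needs the inhibitor. Keep it for maintenance if growth or either marker falls. Bovine cells lose both markers with CHIR99021 alone and retain them with both compounds, so the third dish is her better candidate for a negative sample. Choose that sample once the pilot shows which dish actually loses staining.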